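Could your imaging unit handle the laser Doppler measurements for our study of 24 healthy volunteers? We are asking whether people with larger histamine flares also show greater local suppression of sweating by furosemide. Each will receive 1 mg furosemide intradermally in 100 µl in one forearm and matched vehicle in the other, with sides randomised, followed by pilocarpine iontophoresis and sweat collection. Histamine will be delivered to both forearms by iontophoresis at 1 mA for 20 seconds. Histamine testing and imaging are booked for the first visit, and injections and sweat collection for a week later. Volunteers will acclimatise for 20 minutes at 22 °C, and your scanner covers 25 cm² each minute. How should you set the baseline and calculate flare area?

Histamine imaging comes a week before the injections, so needle trauma, furosemide and pilocarpine cannot disturb the baseline, and the flare should be long gone before sweat collection. Twenty minutes at 22 °C should settle forearm flow without much cold constriction or heat dilation.

The histamine charge is 20 millicoulombs. With much less, differences in skin penetration could dominate, while with much more, spread should level off at the reach of the local nerve branches. I expect this dose to produce a well-developed flare. The current itself may add some dilation, but it is brief and identical for everyone.

That makes me look at the 25 cm². A square that size extends only 2.5 cm from the centre to each side, and contains a complete circle of just under 20 cm². A strong flare could plausibly exceed that. Measured area would then flatten among the largest responders, weakening the very correlation you want, and no threshold could recover the missing skin.

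Fortunately, that figure is a scanning rate, so we can trade time for coverage. A 7 by 14 cm field takes about four minutes. That would distort a flare still spreading in its first minutes, but should matter little around ten minutes, when I expect slower change. Much later, fading would shrink it.

I would take this on using that larger field, centred on the electrode site, with two baseline scans before histamine and a measurement scan from eight to twelve minutes afterwards. For each arm, set the threshold at mean baseline perfusion plus two standard deviations of the baseline pixels. Sum the area of connected pixels above it, including any enclosed weal, and average both arms for each volunteer. My one check is a pilot on a few people to confirm that unaffected skin surrounds the flare before fixing the field. I am confident in the calculation, and fairly sure this field will be large enough.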